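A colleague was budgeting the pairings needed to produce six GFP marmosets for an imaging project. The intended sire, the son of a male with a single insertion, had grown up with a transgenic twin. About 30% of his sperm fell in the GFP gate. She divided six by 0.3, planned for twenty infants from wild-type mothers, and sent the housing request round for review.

This budget could pay for twenty infants and deliver no carriers. It assumes that the sire has the transgene, which fluorescence cannot establish. A marmoset that shared fetal blood with a transgenic twin can produce glowing sperm with no detectable transgene in them. The evidence is limited and lacks breeding confirmation, but this male is easy to test.

Before booking housing, she should run transgene PCR on his sperm and on skin fibroblasts recultured for at least five days after freezing and thawing. Blood or fresh skin could simply report the twin's genotype. She needs a host-gene control, known positive and negative DNA, and a treated culture from a female with a male littermate, in which absence of SRY confirms depletion. An unclear result calls for purified sperm.

If both samples are negative, she needs another sire. If both are positive, his single inherited insertion should reach half his offspring, so twelve births would yield six carriers on average. She must then check expression in the tissue to be imaged, since carriers can be silent.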